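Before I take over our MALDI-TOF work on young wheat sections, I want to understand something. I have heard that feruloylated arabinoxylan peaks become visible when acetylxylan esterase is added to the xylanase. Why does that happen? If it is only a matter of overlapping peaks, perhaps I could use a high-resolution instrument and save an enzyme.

The effect is real in one cultivar at any rate, but its cause is unsettled. The esterase certainly removes acetylated oligomers whose isotopes fall at m/z 745 and 877. That might expose weak ions already present. Alternatively, it might make them by deacetylating other feruloylated fragments, or by letting xylanase release more, and resolution could not substitute for either. I will use both enzymes, with enough esterase to erase the 42 Da ladders, and drop it only if average spectra from adjacent sections show the feruloylated peaks equally well without it.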